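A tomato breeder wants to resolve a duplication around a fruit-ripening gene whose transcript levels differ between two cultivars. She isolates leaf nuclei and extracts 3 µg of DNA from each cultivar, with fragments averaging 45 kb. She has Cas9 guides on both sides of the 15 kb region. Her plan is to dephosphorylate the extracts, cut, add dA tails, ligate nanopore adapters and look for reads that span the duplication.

Question 1. When would this sequence of steps leave many pores occupied by adapter?

Answer. It does so when the input is crowded with ends, as amplified cDNA is. Phosphatase does not remove 3′ hydroxyls, which are thought to capture adapters without attaching the motor-bearing strand. Such samples need terminal transferase and ddGTP treatment ahead of cleavage.

Question 2. Does the breeder's material meet that condition?

Answer. No, because it consists of long genomic fragments. The amount of ends in picomoles is roughly 3 × mass in micrograms ÷ length in kilobases, so she has 3 × 3 ÷ 45 = 0.2 pmol. That is one-thirtieth of the amount in 3 µg of 1.5 kb cDNA. Transcript levels prompted her question, but no cDNA enters the library.

Question 3. How should she proceed?

Answer. She should carry out her plan, inactivating the phosphatase before cutting and pipetting gently to preserve length. Dephosphorylation is the appropriate background control for this input. She can then align the spanning reads and compare the cultivars.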